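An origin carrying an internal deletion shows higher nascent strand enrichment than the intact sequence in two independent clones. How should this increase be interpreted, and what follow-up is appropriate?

Treat the increase as probably real at the level of the measurement, but not yet as evidence that the deletion removed an inhibitory element. Two clones argue against a clonal accident, yet both share any artefact of the construct.

The first thing to exclude is geometry. Even with kilobase-long strands, signal can fall steeply with distance from the initiation site, so a deletion that brings the amplicon less than 200 bp closer may double enrichment without changing firing. Remeasure both alleles at the same distance, within about 20 bp, from the element that positions initiation, even if this requires different primers. For a G-quadruplex-dependent origin, count downstream along the G-rich strand from the last required motif. Because initiation itself may move, also measure four or five amplicons across roughly 2 kb on either side, closely spaced near the peak, and plot them against that distance in each allele. Overlapping profiles suggest equal strength. A shifted peak of similar size indicates repositioning, a taller but narrower one suggests more focused initiation, and a rise throughout supports greater activity.

Next, check copy number and normalisation. Quantify each amplicon in genomic DNA from the same clone, and confirm a single, correctly arranged copy. Express the signal relative to an endogenous origin as well as background, since a cleaner preparation raises enrichment everywhere. Use at least three independent preparations per clone, processed alongside the intact control. If the deletion changes GC content or G-quadruplex potential near the amplicon, include an RNase-treated sample before lambda exonuclease digestion. Signal that survives removal of the RNA primers reflects nuclease resistance.

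If the increase holds at matched distances, the deletion may have removed a repressive sequence, improved the spacing between positive elements, or altered nucleosome positioning or transcription through the origin. The most informative experiment is to replace the deleted segment with neutral DNA of equal length and similar GC content. A return to normal activity implicates spacing, whereas continued high activity implicates the missing sequence, which smaller substitutions can then map. Use two different spacers in case one is not inert.

Finally, seek support from a method that does not use exonuclease, such as BrdU-labelled nascent strand capture, again at matched distances. Earlier replication timing would also support a stronger origin, although unchanged timing would not exclude one.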